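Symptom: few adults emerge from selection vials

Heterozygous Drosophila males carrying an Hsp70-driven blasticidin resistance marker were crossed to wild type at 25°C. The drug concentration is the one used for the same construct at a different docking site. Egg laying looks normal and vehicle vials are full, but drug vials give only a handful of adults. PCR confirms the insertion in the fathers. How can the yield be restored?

Survival on drug reflects how much resistance protein a carrier makes, and uninduced Hsp70 output varies with insertion site. Basal expression can suffice for blasticidin at one location and fall short at another. The marker matters too, since hph can need induction where G418, puromycin and blasticidin markers do not. Simply diluting the drug risks letting non-carriers through.

Test induction and concentration together:

1. Prepare a dose series, including vehicle, for the cross and for non-carriers of your background. Allow four vials per condition, with and without heat.
2. One day after adding parents, stand the heated set three-quarters deep in 37°C water for 30 minutes, then return it to 25°C.
3. Repeat on days 3, 5 and 7, and clear the parents from all vials.
4. Count through day 21, dividing adults on drug by adults on identically treated vehicle food.

Use the lowest dose giving no non-carriers and about 50% survival from the cross, and verify survivors by PCR. Recovery only with heat points to insufficient basal expression. If both sets remain poor, suspect excess drug or inadequate induction, as this schedule is not a proven optimum.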